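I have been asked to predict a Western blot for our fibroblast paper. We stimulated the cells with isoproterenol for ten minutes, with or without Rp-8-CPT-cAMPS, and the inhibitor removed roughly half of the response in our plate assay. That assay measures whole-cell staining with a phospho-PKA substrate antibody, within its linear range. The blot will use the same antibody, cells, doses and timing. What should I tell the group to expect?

Most people would carry the plate result straight over to the blot. That shortcut fails when the first assay measures a downstream function, which may need only a small, saturated pool of PKA and so survive while bulk phosphorylation falls. Our plate assay, however, already measures bulk phosphorylation, with the same antibody under the same conditions. There is no separate functional reserve to allow for. I will predict that the summed lane signal loses roughly half of its increase over basal, and run the blot as usual.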